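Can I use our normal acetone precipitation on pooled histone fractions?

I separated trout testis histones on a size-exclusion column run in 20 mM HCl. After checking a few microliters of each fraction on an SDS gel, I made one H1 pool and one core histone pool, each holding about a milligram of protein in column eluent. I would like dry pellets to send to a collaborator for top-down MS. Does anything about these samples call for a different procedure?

Best answer: Your normal procedure is a sensible choice. The histone samples to keep away from direct acetone precipitation are basic, SDS-containing gel eluates. With those, you risk missing H1 and seeing artificial +98 Da ladders, likely because alkali converts acetone into reactive compounds, and you would switch to roughly 25% trichloroacetic acid. Your pools are in 20 mM HCl without detergent, so that reason to switch does not apply. Add cold acetone, let the precipitate form, spin it down, and dry it. Check the yield as you ordinarily would, then ship the pellets.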